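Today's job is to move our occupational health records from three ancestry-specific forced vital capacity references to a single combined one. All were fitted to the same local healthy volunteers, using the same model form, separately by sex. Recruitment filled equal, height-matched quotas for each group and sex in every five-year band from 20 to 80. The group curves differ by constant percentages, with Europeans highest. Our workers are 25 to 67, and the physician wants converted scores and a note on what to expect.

The natural expectation is that the combined prediction sits among the group predictions, so the highest group gains percent predicted and the lowest loses. Is there any reason to doubt that here?

It can fail when each group gets one weight across all ages while the mix of groups changes with age. The fit can then treat the changing mix as part of aging. That is the likely, though unconfirmed, reason why GLI 2023 predicts a larger forced vital capacity than even GLI 2012 European after about 78 in women and 91 in men of average height, lowering their scores.

A group's share of an age band is its weight × count, divided by the sum of those products across groups. Our quotas were equal in every band, so with equal weights each share is one third throughout. Heights were matched too. There is no shifting mix for the curve to absorb, and our workers fall inside the sampled ages. The ordinary conversion will do.

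1. I will calculate each worker's old and combined predictions from sex, height and age at testing.
2. I will multiply the old percent predicted by old prediction / combined prediction. This is the same as 100 × measured volume / combined prediction.
3. I will subtract the old score from the new one and summarize the change by group and sex.
4. I will convert earlier visits the same way and label each record with the reference used, so that everyone's history stays on one scale.

My note to the physician will say that European workers' scores rise, those of the group with the smallest predictions fall, and the middle group's direction depends on which side of the combined curve it lies. Within each group and sex, the proportional shift should be about the same at every age. The measured volumes have not changed.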